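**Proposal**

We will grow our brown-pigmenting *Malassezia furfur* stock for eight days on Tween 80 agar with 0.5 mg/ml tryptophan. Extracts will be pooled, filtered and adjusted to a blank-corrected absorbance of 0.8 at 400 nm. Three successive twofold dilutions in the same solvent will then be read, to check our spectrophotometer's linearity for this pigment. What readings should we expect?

**Review**

I paused at the use of a lean medium to obtain a biosynthetic product, since cells short of one ingredient may deliver well below their potential. Tween 80 agar can do this to *M. furfur* at your tryptophan dose, possibly because it has no added sulfur. In a comparison of isolates, a capable strain can consequently be labelled weak.

Your yield may be reduced too, but it cannot affect this answer. Every sample comes from one pool set to a fixed absorbance, so the readings depend on dilution and the instrument, however much each plate produced. If the response is linear, expect about 0.4, 0.2 and 0.1. Keep the Tween 80 agar, blank against your solvent, and plot absorbance against relative concentration as intended.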